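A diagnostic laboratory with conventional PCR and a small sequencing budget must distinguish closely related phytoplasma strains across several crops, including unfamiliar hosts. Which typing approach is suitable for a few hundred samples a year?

I would use multilocus sequence typing by nested PCR and outsourced Sanger sequencing, in tiers to contain the cost. The 16S rRNA gene identifies the group but is too conserved to separate close strains, and the more variable markers need group-specific primers.

1. Extract DNA from 0.5 to 1 g of midribs or other phloem-rich tissue using CTAB. For unfamiliar hosts, include a plant control PCR and test the extract both neat and diluted 1:10 to reveal inhibition.

2. Screen with P1/P7 for about 35 cycles, dilute the product 1:30, and nest with R16F2n/R16R2. Sequence the roughly 1.25 kb product from representatives of each crop and site, and assign the group with BLAST and iPhyClassifier. Always confirm a new host by sequence, because these primers sometimes amplify other bacteria.

3. Sequence one variable marker from every positive. Good choices are stamp for stolbur, map for 16SrV, imp for 16SrX and secY for aster yellows.

4. Add two or three loci for a subset covering each variant, host and site. For stolbur, these would be tuf, secY and vmp1. Use the regions sequenced in published surveys so that your genotypes are comparable. The standard nested tuf primers can miss many stolbur infections in beet taproots, so rerun weak or negative samples with fusAF1/tufBR1 followed by fusAF2/tufBR1. In other hosts, check the benefit on a few failures first.

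5. Read both strands for new alleles and confirm single-base differences from an independent PCR. Double peaks in both directions suggest mixed infection, which cloning can resolve.

For 300 positives, allow about 600 reads for the first marker and another 300 to 400 for the subset. Trial the scheme on about 20 samples first, since a marker that is invariant locally will waste the budget.

PCR-RFLP is cheaper when you only need to sort many samples into known types, although it misses changes outside the restriction sites. For stolbur tuf, run a separate TaiI digest alongside HpaII, or tuf-d will pass as tuf-b. Outsourced amplicon sequencing is better if mixed infections prove common.

Keep nested products away from the setup area and carry water controls through both rounds, because carryover can look exactly like one strain spreading across several crops.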